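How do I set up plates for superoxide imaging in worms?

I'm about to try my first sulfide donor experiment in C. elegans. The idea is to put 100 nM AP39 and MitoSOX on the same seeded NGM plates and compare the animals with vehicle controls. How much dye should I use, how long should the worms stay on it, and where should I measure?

Your donor is AP39 at 100 nM, which shows no quenching of MitoSOX at that dose. Shared plates become a problem with 100 µM sodium GYY4137, which can suppress the dye's fluorescence and imitate a fall in superoxide.

Use 10 µM MitoSOX, calculated over the entire plate volume. Grow L1 larvae to young adulthood at 20 °C, then move them to seeded plates without dye for 1 hour to clear the gut. Image the terminal pharyngeal bulb at fixed settings. Proceed with co-exposure, confirming any near-background reading by another method.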